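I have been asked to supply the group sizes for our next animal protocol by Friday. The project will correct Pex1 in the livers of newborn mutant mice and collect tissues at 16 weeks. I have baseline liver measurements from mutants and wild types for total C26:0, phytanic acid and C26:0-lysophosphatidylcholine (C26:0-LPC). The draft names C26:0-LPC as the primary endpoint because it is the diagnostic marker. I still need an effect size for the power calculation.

I should power the experiment on total hepatic C26:0 and assume roughly zero reduction in C26:0-LPC. Sharing a fatty acid does not give them a shared effect size. The total sums chains released by hydrolysis and should approach wild type, whereas the small LPC pool has separate sources and turnover and can stay high for months in corrected liver. Adding mice cannot reveal an absent effect. I'll use a conservative fraction of the baseline gap in total C26:0, with that assay's variance. Since this expectation rests on one model, I'll check LPC as an exploratory endpoint.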